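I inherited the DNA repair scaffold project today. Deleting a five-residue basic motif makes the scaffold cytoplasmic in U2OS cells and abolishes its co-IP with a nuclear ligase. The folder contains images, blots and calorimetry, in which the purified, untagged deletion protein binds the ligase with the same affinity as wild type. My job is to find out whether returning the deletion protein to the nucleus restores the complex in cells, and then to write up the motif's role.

Most people would first fuse a viral nuclear localization signal (NLS) to the deletion and repeat the co-IP. Is there any reason for me to do otherwise? That experiment can mislead when it is the only evidence that binding survives the deletion, since the new basic sequence might take over a binding job from the old one.

The calorimetry removes that concern. The purified protein had no native motif, tag or added signal, and it bound normally. There is no missing contribution to binding for a viral sequence to replace, so I will do the standard rescue.

I will add the NLS at a terminus, check nuclear localization by immunofluorescence, and compare ligase recovery with wild type and the plain deletion. I need similar expression levels and an empty-vector control. If the complex returns, I will write that the motif supports association by bringing the scaffold into the nucleus, citing the rescue and calorimetry together. If it does not, I will first check whether the fusion is intact and properly localized.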